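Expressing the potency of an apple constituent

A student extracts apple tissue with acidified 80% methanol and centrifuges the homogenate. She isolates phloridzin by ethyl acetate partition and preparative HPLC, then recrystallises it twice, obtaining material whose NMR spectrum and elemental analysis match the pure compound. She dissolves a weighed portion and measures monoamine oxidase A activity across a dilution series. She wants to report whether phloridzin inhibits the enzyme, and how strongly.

Fit the concentration–response curve in the ordinary way, and assign any inhibition to phloridzin. Subtract the enzyme-free blank from each rate, divide by the rate of a control containing the same amount of solvent, and plot the remaining activity against log concentration. Report the molar IC50 with its confidence interval and the substrate concentration. If inhibition never reaches half, state that the IC50 exceeds the highest concentration tested.

More work is needed when the assayed material is the clarified extract itself. Acidified methanol leaves substantial thaumatin-like protein in apple flesh supernatants, visible as a Coomassie band near 33 kDa, and this protein fraction can inhibit monoamine oxidase A. Such extracts call for a gel and a separation before their activity is assigned to polyphenols.

Here, however, the assay received a recrystallised compound of verified purity. Partition, chromatography and crystallisation have already left the fruit protein behind. A protein gel or a gel filtration run would add nothing to the interpretation, and the weighed mass is the proper basis for potency.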